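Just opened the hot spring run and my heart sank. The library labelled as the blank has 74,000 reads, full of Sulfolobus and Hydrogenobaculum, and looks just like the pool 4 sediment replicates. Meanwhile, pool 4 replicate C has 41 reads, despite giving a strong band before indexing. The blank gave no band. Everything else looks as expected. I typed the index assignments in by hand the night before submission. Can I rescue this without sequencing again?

Very probably, yes. It looks like you swapped the index assignments for the blank and replicate C, especially given the bands before indexing.

1. Compare both sample sheet entries with your bench plate map and the indexes in the FASTQ headers, then check the other entries too.

2. If they're transposed, correct the sheet and demultiplex again, or relabel the files, keeping the originals and a note. A blank with 41 reads is reassuring.

3. If the sheet matches your map, the tubes were probably switched during indexing. Relabelling is still defensible if you disclose it and your conclusions hold without C. If they depend on C, resequence it from the original extract.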